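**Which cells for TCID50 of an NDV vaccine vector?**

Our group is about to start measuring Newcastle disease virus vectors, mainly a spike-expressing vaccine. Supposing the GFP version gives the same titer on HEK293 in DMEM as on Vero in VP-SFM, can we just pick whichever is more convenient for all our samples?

**Best answer:** No, because agreement for GFP does not carry over. The reporter gives similar titers in those two setups by day 7, but spike-expressing NDV reads lower on HEK293 in DMEM. It mostly rounds isolated cells there, whereas on Vero it forms aggregates and disrupts the monolayer. Any alternative assay has to earn its place by matching Vero in triplicate titrations of one stock of your actual vaccine. For your samples, use adherent Vero in VP-SFM, score on days 4 and 7, and calculate by Spearman–Kärber.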